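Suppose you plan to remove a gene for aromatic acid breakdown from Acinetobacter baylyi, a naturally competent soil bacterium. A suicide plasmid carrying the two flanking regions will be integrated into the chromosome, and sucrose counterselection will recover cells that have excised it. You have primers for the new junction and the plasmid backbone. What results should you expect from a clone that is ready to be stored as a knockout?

Above all, require evidence that the gene is absent from the whole genome. The first test to try is PCR with both primers inside the deleted sequence. Your junction primers examine one locus and your backbone primers examine only the vector, so neither pair would reveal the gene at another site.

A clone made by integration and excision in a naturally competent bacterium can retain such a copy. The evidence is only a passing observation in Bacillus subtilis, with no known cause or frequency. In A. baylyi it is a risk, and one that takes just a few reactions to check.

1. Purify each candidate through single colonies and confirm the deletion junction by PCR.
2. Confirm that the backbone PCR is negative.
3. Run the internal PCR, using primers that avoid regions shared with paralogs. Parental DNA must give a band, and a no-template reaction must give none. Amplify an unrelated locus from every candidate as well, because poor DNA also gives an empty lane.
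4. If a candidate gives the internal band, restreak it and test fresh DNA. A band that disappears points to mixed cells or contamination. Discard the clone if the band persists.
5. If all candidates stay positive, sequence the product and then the genome, looking for cross-priming, a duplication or signs of selection to keep the gene.
6. If further edits follow, recheck every deletion in the finished strain.

You can omit the internal PCR if deep genome sequencing or a controlled Southern blot with an internal probe already shows that the clone lacks the sequence. Otherwise, store it as a knockout only when it has the correct junction, no backbone and no internal product, with all controls working.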